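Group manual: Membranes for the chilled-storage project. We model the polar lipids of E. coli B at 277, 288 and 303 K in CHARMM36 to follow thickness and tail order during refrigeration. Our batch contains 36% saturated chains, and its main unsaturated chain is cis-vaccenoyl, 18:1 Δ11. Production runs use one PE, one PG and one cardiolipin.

The customary choice, each headgroup's commonest lipid, inflates saturation and removes chain variety, so chilled bilayers can become too ordered.

1. Hold saturated chains near 36% while preserving headgroup ratios. Give PG two kinked tails, since palmitoyl at every sn-1 forces 50%.
2. Swap vaccenoyl for oleoyl, 18:1 Δ9. Although it is non-native, its more central bend replaces the lost disorder.
3. Confirm area, thickness and tail order against the unreduced mixture at each temperature, with microsecond repeats at 277 K, because other groups have had uneven success.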